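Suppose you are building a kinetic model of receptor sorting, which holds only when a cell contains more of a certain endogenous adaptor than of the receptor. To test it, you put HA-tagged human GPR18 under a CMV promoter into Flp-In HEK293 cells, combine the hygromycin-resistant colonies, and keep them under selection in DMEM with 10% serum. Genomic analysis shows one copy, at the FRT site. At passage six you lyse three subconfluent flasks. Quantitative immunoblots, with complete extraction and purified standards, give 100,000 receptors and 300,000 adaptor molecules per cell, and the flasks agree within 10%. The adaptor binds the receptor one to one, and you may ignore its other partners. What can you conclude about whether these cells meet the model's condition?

The blots give three adaptors per receptor, and the model needs adaptor to exceed receptor within a cell. Complete extraction and purified standards make lost protein or unequal antibody sensitivity unlikely explanations, and a 10% spread is small beside a threefold margin. Competing partners are excluded by assumption.

The construct starts as one copy at the FRT site, so the pooled colonies should not differ in dosage or insertion position. That copy then passes through many divisions, during which its CMV promoter can stay active, weaken or fall silent in different lineages. Hygromycin does not necessarily prevent this, because resistance is driven by a separate SV40 promoter. A cell could therefore survive selection and look correct by genomic analysis while making little receptor. Six passages limit the opportunity, but they follow the growth of the founding colonies.

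Whatever receptor is made stays with the expressing cells, whereas the endogenous adaptor is presumably made throughout the culture. Lysis then mixes their contents, so adaptor from silent cells is counted against receptor it could never have met. If every cell expresses equally, each has 100,000 receptors and meets the condition. If a quarter express, each of those has 400,000 receptors against 300,000 adaptors, and every cell with receptor to sort fails it. Both cultures would give the same blot. Agreement among flasks cannot distinguish them, since all three sample the same pool.

I conclude that adaptor exceeds receptor on average, but that the condition has not been established for individual cells. I am sure of that limit, although uneven expression is only a risk and would have to be marked to matter. Before testing the model, I would run anti-HA flow cytometry on permeabilized cells against the parental line, scaling the background-corrected mean to 100,000 to see how much receptor resides in cells approaching or exceeding 300,000 copies.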